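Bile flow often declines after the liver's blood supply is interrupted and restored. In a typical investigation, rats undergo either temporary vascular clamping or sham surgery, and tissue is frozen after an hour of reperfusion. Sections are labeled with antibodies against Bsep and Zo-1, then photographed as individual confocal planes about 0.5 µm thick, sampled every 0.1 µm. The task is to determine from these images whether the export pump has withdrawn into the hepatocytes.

Window placement is the main decision in this analysis. Darkness at the heart of a canaliculus may reflect pump withdrawal, or merely a plane that missed the microvilli. Central ratios and inside/total fractions discriminate relatively poorly, probably for this reason. Paired junctions of similar brightness mark in-focus membrane, so Bsep is measured there:

**Membrane index = M/(N + F)**

M is the summed signal in two 0.5 µm windows centered on the Zo-1 peaks. N comes from the two 0.5 µm windows immediately outside them, and F from two 1 µm windows deeper in the cytoplasm. The center enters neither term. Withdrawal reduces the index.

Profiles, 8 µm long and 0.3 µm wide, are laid perpendicularly across straight, unbranched segments. Zo-1 alone determines eligibility: peaks must lie 0.8–2.5 µm apart and agree within 15%, with flat tails and a valley below one fifth of the lower peak. The best 20–30 per image are retained, and animals serve as replicates.

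Because validation remains sparse, confirm that shams agree and that known retrieval lowers the index.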